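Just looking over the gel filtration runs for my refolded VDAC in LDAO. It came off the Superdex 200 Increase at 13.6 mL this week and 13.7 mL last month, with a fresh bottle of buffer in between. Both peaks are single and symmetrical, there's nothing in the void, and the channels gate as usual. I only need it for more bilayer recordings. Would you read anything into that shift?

No, I wouldn't read anything into it. A 0.1 mL difference on a standard 24 mL column is ordinary variation between runs a month apart, and fresh buffer or a slight difference in injection could easily account for it. With a single symmetrical peak, an empty void and normal gating, you have good evidence that the protein is behaving as before.

Pool the peak as usual and carry on with your bilayer recordings. There is no need to repeat the run or recalibrate the column for this.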